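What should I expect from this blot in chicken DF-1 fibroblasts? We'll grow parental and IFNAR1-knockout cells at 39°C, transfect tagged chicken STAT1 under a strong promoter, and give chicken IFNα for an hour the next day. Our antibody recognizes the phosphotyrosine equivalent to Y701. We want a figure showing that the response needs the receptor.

The uncertain part is that your readout protein will probably far exceed its natural level. A pathway component in surplus can get activated without the components above it. If your tagged STAT1 does so, the knockout will show a band, the genotypes will look too similar, and readers may conclude that the receptor is dispensable.

In mouse fibroblasts, on limited evidence, transiently overexpressed STAT1 can be phosphorylated on Y701 without IFNAR1. In human U3A cells it can stay unphosphorylated until stimulated. Since nobody has explained the difference, background in chicken cells is only a suspicion, but blank knockout lanes aren't guaranteed.

Settle it with a pilot containing both genotypes, each untreated and treated, across untransfected, empty-vector and several STAT1 doses. A dose-dependent band in resting knockouts would implicate overexpression rather than secreted type I interferon. Make the figure at a dose giving clear parental induction and little knockout signal, if there is one, or use endogenous STAT1 in untransfected cells.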